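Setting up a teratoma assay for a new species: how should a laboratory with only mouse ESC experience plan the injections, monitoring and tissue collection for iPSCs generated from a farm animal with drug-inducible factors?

Plan for more cells and a longer wait than with mouse ESCs, and let graft size decide drug withdrawal. Livestock iPSCs often need their factors to engraft, and even established pig grafts can halve in size within a week without them. Assuming Tet-on, compare no doxycycline with treatment until grafts approach 10 mm, using at least six NSG mice each. Start 625 mg/kg chow, or 2 mg/mL in drinking water, a few days before injection.

Use mycoplasma-free, karyotypically normal cells, pretreated with 10 µM Y-27632. Inject about five million as small clumps under the flank skin, in 100 to 200 µL of cold 50% Matrigel. One million mouse ESCs make a useful technique control. If nothing takes, try the kidney capsule, which suits poorly surviving cells but requires surgery.

Check health daily, and weigh and measure twice weekly. The initial bump will subside. Allow eight to sixteen weeks overall. After withdrawal, measure daily and collect about a week later, when markers of all three germ layers can already be detectable, or sooner if a graft shrinks to 5 mm. Your line may behave differently, so pilot longer withdrawal in extra mice if you need more mature tissue. Collect any graft that keeps growing at 10 to 15 mm within your approved limits, or sooner for ulceration, weight loss or distress.

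Freeze a piece first to confirm transgene shutdown. Fix the rest as 3 to 5 mm slices in buffered formalin for 24 hours, and have a veterinary pathologist examine several levels for all three germ layers. Stain for βIII-tubulin, smooth muscle actin and SOX17, since the tissue may be immature. Confirm donor origin on sections, and obtain fetal tissue early to validate antibodies, since your mouse reagents may not cross-react.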